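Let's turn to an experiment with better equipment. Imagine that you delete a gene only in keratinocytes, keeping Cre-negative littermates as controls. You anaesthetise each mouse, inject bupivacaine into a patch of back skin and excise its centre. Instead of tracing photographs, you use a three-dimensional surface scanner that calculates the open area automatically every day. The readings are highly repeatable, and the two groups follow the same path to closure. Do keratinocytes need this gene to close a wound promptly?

You can't tell yet, and the reason is that injection. Bupivacaine numbs the skin for hours, but it can slow closure for days. If it takes away the very advantage that the gene gives your controls, both groups heal at the same reduced pace, and your scanner faithfully records a tie. They can even finish on the usual day. Neither better optics nor more mice will recover the missing difference.

Now, the evidence for masking is narrow, and results differ among labs. You have to check it in your own animals, which means making the comparison without the drug.

So take both genotypes and randomise them, at the same time, to bupivacaine or saline. Nobody goes without pain relief. Work out an alternative with the veterinary staff and use it throughout, since systemic drugs can alter healing too.

Next, divide every scanned area by that wound's day 0 area. Average each pair of consecutive daily fractions and add those averages. That's your area under the curve, and bigger means slower. Treat days 0 to 5 separately, before catching up obscures things.

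With one number per mouse, work out mutant minus control under saline, then under bupivacaine. Subtract the second from the first and put a confidence interval on it. That's the interaction, and you use pilot variance to choose group sizes for it.

Then look at the controls alone. Did the drug slow them while the genotype gap shrank? That's the signature of masking.

If a deficit appears, restore the gene's function and see whether healing recovers. For an extracellular product, you can put protein on one wound and vehicle on its partner. Check expression in your strain, and try another background before generalising.

And if today's scans are all you have? Say that you detected no difference under local bupivacaine, that it might hide one, and that the gene's role is still unknown.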